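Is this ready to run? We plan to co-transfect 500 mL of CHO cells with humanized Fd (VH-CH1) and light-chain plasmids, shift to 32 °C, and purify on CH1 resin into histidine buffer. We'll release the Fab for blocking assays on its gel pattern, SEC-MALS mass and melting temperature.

Your release tests lean on size, and a wrong product of the right size simply adds to the apparent yield. People assaying the protein LC3B meet this when a soluble intermediate runs with the lipid-attached band. Here, two Fd chains would weigh about the same as Fab, so you could underdose your assay and blame the antibody.

Some humanized heavy chains break free of the chaperone BiP and are secreted as disulfide-linked homodimers despite co-transfected light chain. Fd dimers bind your resin and would satisfy all three criteria.

Add non-reduced intact LC-MS before release, checking for Fd–light, Fd–Fd and light–light. If you find Fd dimer, raise the light-chain plasmid, trying fivefold excess, or use light-chain capture, which should remove it. Then recheck intact mass and binding.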